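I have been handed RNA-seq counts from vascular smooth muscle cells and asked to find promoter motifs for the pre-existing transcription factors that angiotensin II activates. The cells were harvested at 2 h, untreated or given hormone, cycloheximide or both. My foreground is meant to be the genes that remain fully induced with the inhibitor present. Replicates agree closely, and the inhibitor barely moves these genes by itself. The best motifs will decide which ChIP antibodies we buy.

A quick motif search could credit pre-existing factors with genes that really need a newly made one. A transcript can lose half its induction at 1 h and look untouched by 2 h, probably because cycloheximide stimulates stress kinases and stops feedback repressors being made. Neither my clean replicates nor the flat inhibitor control excludes that.

So I need earlier RNA before I trust this foreground. I'll request a hormone series at 0.5, 1, 2 and 4 h, then all four treatments at each gene's first rise and afterward. Where induction is significant, I'll compute 1 − (both − untreated)/(hormone − untreated) from unlogged normalized counts. I'll repeat it with inhibitor-only subtracted in the numerator and flag disagreements.

Only genes staying under 20% inhibition from onset enter my foreground. Those losing 20–80% early are probably second phase and get a separate search, along with any blocked more strongly. The cutoffs are conventions from one cardiomyocyte system, so I'll plot our curves and look for suppression followed by recovery. The antibody order should wait.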